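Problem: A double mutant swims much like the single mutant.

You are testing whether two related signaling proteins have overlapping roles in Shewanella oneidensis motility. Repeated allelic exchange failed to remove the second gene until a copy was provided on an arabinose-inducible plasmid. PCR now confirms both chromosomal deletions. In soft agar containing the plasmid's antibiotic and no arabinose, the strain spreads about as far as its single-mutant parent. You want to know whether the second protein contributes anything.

**Possible cause:** The uninduced plasmid may make enough protein to support normal function. The antibiotic and the cost of carrying the plasmid can also change spreading. These plates therefore cannot tell you how a true double null behaves.

**Remedy:** Find out whether the strain can live without the plasmid. Failed exchanges do not settle this, because an uneven crossover preference or a mild fitness cost can conceal a viable deletion.

1. Store a frozen sample of the strain as it stands.
2. Inoculate several separate LB cultures with neither antibiotic nor arabinose. Transfer at 1:1,000 each day for several days. Treat wild type carrying the same plasmid identically.
3. Isolate colonies at each transfer and replicate them onto plain and selective agar. Retain the first that grow only on plain agar.
4. Use PCR to recheck both loci and to show that the backbone and an internal segment of the supplied gene are gone.
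5. Obtain genome sequences for the parent, the stored strain, and the cured isolates. Do this even if all isolates behave alike, since a mutation that preceded curing will be in every one.
6. Investigate additional mutations before naming them suppressors. Introduce the intact gene into a cured isolate and confirm that it is expressed. A drop in growth points to suppression, while no change weighs against a loss-of-function suppressor. Separately, knock out that gene in the parent and test swimming. Report the mutation whatever the outcome.
7. Repeat the assay in unsupplemented soft agar with plasmid-free wild type and both single mutants. Run growth curves too, since slow growth also reduces spreading.

**If this fails:** Return to inducer withdrawal when only the control sheds the plasmid, or when cured isolates are severely impaired or rely on suppressors. Measure the leftover protein and report a depletion phenotype. Experience with this remedy is limited, so let the passaging and sequencing establish whether your mutant is viable.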